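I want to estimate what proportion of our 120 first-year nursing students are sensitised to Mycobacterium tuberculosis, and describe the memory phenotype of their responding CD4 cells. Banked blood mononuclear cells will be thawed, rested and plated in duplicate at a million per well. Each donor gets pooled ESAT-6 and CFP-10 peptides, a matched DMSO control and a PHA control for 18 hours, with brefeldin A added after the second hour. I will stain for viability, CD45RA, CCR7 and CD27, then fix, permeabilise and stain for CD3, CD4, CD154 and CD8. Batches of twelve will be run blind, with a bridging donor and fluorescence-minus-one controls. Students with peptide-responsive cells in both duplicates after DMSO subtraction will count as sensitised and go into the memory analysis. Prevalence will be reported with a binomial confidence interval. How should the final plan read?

My estimate rests on what an excess over DMSO means. The solvent is matched, and BCG lacks ESAT-6 and CFP-10, so neither solvent nor vaccination should create responders. Brefeldin A will hold CD154 inside the cell, but I stain for it after permeabilisation, and peptides need little processing, so the timing is fine. The bridging donor covers batch drift.

However, peptide and DMSO wells will also differ by chance in how many background CD154-positive cells they contain. Some CD4 cells carry CD154 without antigen, plausibly at frequencies rivalling a weak true response. If any positive remainder counts, an unsensitised student could pass in both duplicates roughly a quarter of the time, or a third if both share one control well. That could swamp the real prevalence, and a binomial interval would give no warning. Fluorescence-minus-one controls cannot help, because this background is real staining, while PHA shows only that the cells can respond.

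The same cells threaten my memory analysis. I can subtract a frequency, but I cannot tell which individual events to remove. If half the gate is background, I could report a naive-like or central memory population that has nothing to do with tuberculosis. I don't know how high my background will be, but CD154 alone seems unlikely to be clean enough, though results on its specificity are mixed across laboratories.

I will keep the design, adding IFN-γ to the intracellular stain and defining responding CD4 cells as positive for both it and CD154. I will also fix the positivity rule before unblinding: each peptide well must contain at least twenty such cells, reach three times the DMSO frequency, and exceed DMSO on a one-sided Fisher's exact test at p below 0.01. Only those students will enter the memory analysis. My prevalence, among donors with a valid PHA response, will then describe IFN-γ-producing sensitisation, accepting that very weak or IFN-γ-negative responses will be missed.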